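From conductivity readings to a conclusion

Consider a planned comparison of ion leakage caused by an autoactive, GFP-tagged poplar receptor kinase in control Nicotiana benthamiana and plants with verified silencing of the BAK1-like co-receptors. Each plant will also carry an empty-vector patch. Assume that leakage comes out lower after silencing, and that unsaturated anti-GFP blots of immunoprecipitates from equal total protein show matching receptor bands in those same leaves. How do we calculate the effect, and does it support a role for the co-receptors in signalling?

Begin by splitting the response into the amount of receptor and the output obtained per unit of it, because this decides what a comparison can mean.

1. Write R = A × S, where R is the response above background, A is receptor abundance and S is the response per unit of receptor. This defines S and does not require leakage to rise linearly with abundance.

2. Divide silenced by control values, marked s and c. This gives Rs/Rc = (As/Ac) × (Ss/Sc). A smaller response can come from either factor.

3. Ask whether the first factor is below one. It is for Arabidopsis SOBIR1 transiently overexpressed in N. benthamiana, where silencing BAK1-like genes diminishes the receptor along with its responses. In that setting, the response ratio cannot be read as a pure signalling effect.

4. Insert the value for this case. The poplar receptor bands match in the very leaves being assayed, so As/Ac is about one. The equation reduces to Rs/Rc ≈ Ss/Sc, which is the ordinary reading of a knockdown.

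5. Obtain R from the conductivity data. Dying cells release electrolytes into the water around a leaf disc, and boiling releases the remainder. Divide each reading by the reading after boiling to get fractional leakage. Subtract the fraction for the same plant's empty-vector patch to remove leakage caused by infiltration and cutting.

6. Average R within each treatment, using plants as replicates. The percentage reduction is 100 × (1 − Rs/Rc). Calculate its confidence interval from the variation among plants.

Since equal amounts of receptor give unequal responses, a receptor shortage does not account for the difference, and no substitute experiment is called for. Present the reduction beside the existing blot, and conclude that the co-receptors contribute to signalling from this receptor.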